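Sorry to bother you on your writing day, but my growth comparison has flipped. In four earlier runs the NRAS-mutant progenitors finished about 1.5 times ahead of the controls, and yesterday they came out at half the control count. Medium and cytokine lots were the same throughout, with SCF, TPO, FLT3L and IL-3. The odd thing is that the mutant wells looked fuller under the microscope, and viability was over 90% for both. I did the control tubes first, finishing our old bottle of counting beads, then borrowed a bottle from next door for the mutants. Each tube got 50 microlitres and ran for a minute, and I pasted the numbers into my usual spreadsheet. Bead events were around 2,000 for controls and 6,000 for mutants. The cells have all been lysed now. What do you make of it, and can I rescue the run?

The borrowed beads are probably about three times as concentrated as yours, while your spreadsheet still uses the old value. That would undercount the mutants threefold, and correcting 0.5 by that factor gives your usual 1.5. It also fits the fuller wells, and you can very likely rescue the run without the cells.

1. Get the concentration and lot number from both bottles. If yours has been thrown out, check the spreadsheet value against the supplier's lot certificate.
2. Recalculate each tube using its own bottle. Cells per tube equals live cell events divided by bead events, multiplied by the number of beads in 50 microlitres. Then apply your usual dilution factor. Watch the units, since labels may give beads per microlitre, per mL or per 50 microlitres.
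3. If the labels don't explain the gap, open the flow files. Different beads can fall differently in your gate, so check that it captures them without including debris. Plot events against time too, to check that flow was steady.
4. If the gates are fine, suspect settling. The last of an old bottle can be off concentration after repeated incomplete mixing, and the borrowed one may not have been resuspended. The labels cannot correct for that.

Your fallback is to compare live cell events directly, because every tube ran for a minute. Provided the flow setting and sample volumes matched, your numbers imply about 1.5 times as many mutant cells. Treat that as a supporting estimate, and repeat the run if you need absolute counts.

If the labels do explain it, keep the run and record the correction. Use the documented concentrations, even if the result isn't exactly 1.5.

Next time, use one bottle throughout, vortex it just before pipetting, and alternate control and mutant tubes. Add bead lot and concentration as required spreadsheet entries, and look at the results before lysing, while a haemocytometer check is still possible.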